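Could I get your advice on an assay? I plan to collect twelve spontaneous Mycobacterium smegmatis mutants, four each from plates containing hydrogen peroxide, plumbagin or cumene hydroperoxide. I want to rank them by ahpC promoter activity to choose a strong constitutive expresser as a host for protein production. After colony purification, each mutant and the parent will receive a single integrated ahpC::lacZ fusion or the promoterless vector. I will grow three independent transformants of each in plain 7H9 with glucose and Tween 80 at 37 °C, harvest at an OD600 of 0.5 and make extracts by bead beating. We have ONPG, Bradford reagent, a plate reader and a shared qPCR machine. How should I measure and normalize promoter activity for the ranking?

You want a host that drives an introduced ahpC promoter strongly without induction, and you have one integrated reporter copy in each candidate. Let us see whether anything separates its enzyme activity from that goal.

The selecting oxidants can induce ahpC, but colony purification, transformation and growth in plain medium will have diluted away any temporary response. Some mutants may owe their resistance to changes in the native ahpC promoter, which your fusion would miss. That is acceptable, because such changes would not help an introduced expression construct either.

Tween 80 can accumulate peroxides, and your medium has no added catalase. Any mild induction should be small with fresh medium, and all strains share the same batch. Tween also interferes with Bradford reagent, but washing the pellets removes it. Clumping makes optical density a poor measure of biomass, and bead beating breaks cells unevenly. Dividing by soluble protein from the same extract largely cancels both problems. Beating also generates heat, so the usual cooling between bursts applies.

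Could the mutations alter β-galactosidase folding or translation? They could, but nothing here points that way, and protein output is what you ultimately want. Measuring transcripts by qPCR would take you a step further from that purpose. Extra AhpC or catalase might swell total protein slightly, but hardly enough to disguise a strong expresser.

So use the ordinary ONPG assay on cleared extracts from washed cells. Follow absorbance at 420 nm at constant temperature, and divide the initial slope by the Bradford protein in each well. Subtract the matching promoterless strain's specific activity, then rank the means of the three transformants as fold over the parent, treating overlapping leaders as ties. Check that a twofold extract dilution halves the rate, because saturation would compress precisely the strains you care about. I am confident this will identify the strong expressers, though it may not order close neighbors.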